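Dear student,

Users of probe-based single-cell assays tend to assume that a higher count means a more abundant RNA. However, even probes for the same gene can differ enormously in yield, possibly through binding or target access. Of two equally expressed genes, the one with fewer effective probes looks scarcer.

Comparing targets through different probes always compares the probes as well. That brings me to your plan.

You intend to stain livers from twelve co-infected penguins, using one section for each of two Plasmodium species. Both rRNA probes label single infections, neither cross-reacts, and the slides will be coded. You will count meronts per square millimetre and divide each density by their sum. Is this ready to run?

Your species correspond to those two genes, and each depends on a single probe. Whichever is labelled more completely will take too large a share, and may be wrongly declared dominant. Your controls show that the probes stain the right parasite, but they can still miss meronts in co-infected tissue.

You have no sister probes to compare, so add a reference before starting. Put a genus-wide probe on a section between your two, for all twelve birds, since the losses are inconsistent. Count matching regions, and repeat some genus sections to gauge sampling noise. Where the totals agree, keep your calculation. Where your sum falls short, divide by the genus density and call the remainder unassigned.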